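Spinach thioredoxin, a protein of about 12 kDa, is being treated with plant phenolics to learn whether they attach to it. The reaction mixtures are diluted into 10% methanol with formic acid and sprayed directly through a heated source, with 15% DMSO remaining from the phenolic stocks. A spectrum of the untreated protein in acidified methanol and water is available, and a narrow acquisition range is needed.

Set the range from a control sprayed in the same 15% DMSO mixture. Slow evaporation does not guarantee extra charge: roughly 5–15% DMSO can lower the charge of even acid-unfolded proteins, by two or three near 15%. The old range could then miss the strongest peaks, which move to higher m/z.

Start at 0.85–0.9 times the DMSO-free average charge, record the control's entire envelope, and cover the adjacent states with the greatest summed intensity, allowing room for adducts. Results vary between laboratories, so check the shift against your untreated spectrum.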